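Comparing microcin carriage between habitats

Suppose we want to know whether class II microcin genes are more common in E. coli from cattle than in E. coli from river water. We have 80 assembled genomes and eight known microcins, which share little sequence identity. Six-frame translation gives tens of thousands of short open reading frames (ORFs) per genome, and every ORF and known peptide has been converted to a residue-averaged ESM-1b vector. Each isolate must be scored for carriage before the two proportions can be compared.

The customary ranking, cosine similarity, can bury a real microcin for every query, so carriers get scored as negative. The reason may be that it ignores vector length. Leave the vectors unnormalized and sort ORFs by increasing Manhattan distance, Σ|qᵢ − xᵢ|, from each query q. Euclidean distance also serves, but normalizing turns it into the cosine ranking. Results differ between laboratories, so test your pipeline first. Known microcins should retrieve one another in the top five against a whole genome, excluding self-matches. Only then should any isolate be scored "not detected."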